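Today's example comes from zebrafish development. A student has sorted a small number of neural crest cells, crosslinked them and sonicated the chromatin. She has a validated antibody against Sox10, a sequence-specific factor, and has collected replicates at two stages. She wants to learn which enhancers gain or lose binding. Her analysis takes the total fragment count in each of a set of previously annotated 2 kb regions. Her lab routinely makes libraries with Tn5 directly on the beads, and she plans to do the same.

Should she change anything? Recall when on-bead tagmentation causes trouble. If you locate a protein by pairing forward 5′ ends on its left with reverse ends on its right, you depend on fragments that span the crosslink. Tn5 puts ends from both strands on both sides and can favor longer fragments. For that job, you ligate adapters to the sonicated ends.

Now look at what she measures. She totals fragments in 2 kb regions. Strand never enters the calculation, and she estimates no binding coordinate. A fragment counts equally on either side of the protein, and signal spread over a few hundred bases is small relative to her windows. With so few cells, she also benefits from a short protocol. She should go ahead as planned.

First, she shears all samples consistently and sets aside some input chromatin. She immunoprecipitates the rest and washes the beads.

Second, she tagments the bead-bound chromatin, holding enzyme amount, time and temperature constant across samples. She then washes away the enzyme mixture.

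Third, she elutes, reverses the crosslinks and purifies the DNA. She fills in the adapter ends and indexes by PCR, using only as many cycles as necessary. She makes tagmented input libraries too.

Fourth, she cleans up the libraries, sequences them, aligns the reads, and removes duplicates and ambiguous alignments.

Fifth, she counts fragments in each region, confirms enrichment over input and checks that replicates agree. She then normalizes the libraries and tests for differences between stages with a count-based model, controlling the false discovery rate.

Tn5 does have sequence preferences, but she is comparing each region with itself under the same preparation, so that bias should be largely shared between stages. Her result will be a list of enhancers whose enrichment changes, which is just what she set out to obtain.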